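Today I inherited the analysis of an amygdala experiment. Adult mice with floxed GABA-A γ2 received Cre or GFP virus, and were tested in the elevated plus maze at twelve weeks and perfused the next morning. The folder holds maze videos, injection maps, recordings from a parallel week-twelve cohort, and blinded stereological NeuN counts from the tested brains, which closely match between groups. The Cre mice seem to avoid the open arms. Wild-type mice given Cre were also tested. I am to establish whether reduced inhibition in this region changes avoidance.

What would stop me from reading this in the ordinary way? Removing γ2 from adult neurons can kill them over two to three months, and then a late behavioral change may reflect a lesion. That would be a live concern if all I had were early recordings or pictures of surviving fluorescent cells. But these counts come from the very animals tested, at the endpoint, using a marker independent of the virus. The population is still there. I can proceed without ordering another survival cohort, and since nobody is asking about the gene's daily rhythm, I have no use for a replacement allele.

1. I'll go through the injection maps while blind to behavior and apply the agreed targeting criteria to every group.
2. I'll confirm from the recordings that inhibitory currents are reduced in Cre cells, treating cells as nested within mice. I'll look at firing too before using the word "overactive."
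3. I'll score the videos blind. My main measure will be open-arm time divided by the sum of open-arm and closed-arm time, multiplied by 100.
4. I'll compare floxed Cre mice with floxed GFP mice, using one value per animal, and report the difference with its confidence interval.
5. I'll check the Cre-injected wild types for any behavioral effect of the vector itself.
6. I'll examine distance traveled and closed-arm entries, since a mouse that barely moves can appear to be avoiding the open arms.
7. I'll put the neuron counts beside the behavioral figure so that readers can see the population was preserved.

If the difference holds and the controls are unremarkable, I'll write that adult γ2 deletion reduces inhibition in this region and increases open-arm avoidance, without detectable neuron loss at the time of testing.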